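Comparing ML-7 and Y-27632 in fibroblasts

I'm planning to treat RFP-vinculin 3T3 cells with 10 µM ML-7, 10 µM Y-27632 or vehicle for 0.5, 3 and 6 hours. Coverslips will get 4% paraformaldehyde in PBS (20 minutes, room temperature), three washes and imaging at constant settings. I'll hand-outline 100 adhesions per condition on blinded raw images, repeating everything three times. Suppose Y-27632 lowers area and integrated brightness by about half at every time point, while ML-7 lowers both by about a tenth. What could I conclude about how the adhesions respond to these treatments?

Consider what an adhesion goes through here. Within minutes of Y-27632 arriving, myosin activity falls, tension drops and vinculin starts to leave. By 30 minutes, large adhesions have mostly shrunk or disappeared, so a plateau through six hours is reasonable. With ML-7, ROCK can still sustain myosin phosphorylation, and the adhesion may keep most of its load.

Could fixation distort that picture? Paraformaldehyde stops the cell's activity over seconds to a few minutes and cross-links vinculin in place. It may dim RFP somewhat, but the same tag meets the same fixative in every group, so proportional losses cancel. To create your result, it would have to remove nearly half the adhesion area selectively after one drug, which is implausible. Y-27632 is reversible, so a long wait in drug-free buffer could let adhesions regrow, but your washes follow fixation, when the cell can no longer respond.

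The other consideration is which adhesions remain to be outlined. Those that dissolve or become too faint drop out of your sample. This would tend to understate the Y-27632 effect, so it leaves the ranking intact, although your numbers describe the visible population and not the fate of individual adhesions.

You could conclude that 10 µM Y-27632 makes vinculin-containing adhesions substantially smaller by 30 minutes and keeps them so through six hours, whereas 10 µM ML-7 has at most a modest effect, depending on how consistently that tenth appears across your three experiments. Because integrated brightness falls in proportion to area, there is less vinculin per adhesion at roughly unchanged density. This fits a strong dependence on ROCK-driven contractility, though calling MLCK dispensable would require evidence that ML-7 inhibited it effectively in these cells.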